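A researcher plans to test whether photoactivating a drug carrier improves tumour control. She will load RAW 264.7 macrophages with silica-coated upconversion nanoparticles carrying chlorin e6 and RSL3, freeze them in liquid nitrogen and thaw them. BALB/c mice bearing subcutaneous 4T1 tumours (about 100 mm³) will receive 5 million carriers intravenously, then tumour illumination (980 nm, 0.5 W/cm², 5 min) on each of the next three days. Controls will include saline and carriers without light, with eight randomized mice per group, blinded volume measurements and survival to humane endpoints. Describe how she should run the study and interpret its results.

Calipers respond to tumour bulk, including oedema and dead tissue, and cannot tell what killed a cell. If photoactivation did nothing, RSL3 and the macrophage material could still slow growth, but they would do so equally in both carrier groups. Any lasting separation between those groups must therefore come from illumination, provided that handling and anaesthesia match.

Could illumination act through heat? Water absorbs at 980 nm, and this exposure delivers 150 J/cm². With conduction and blood flow, I would roughly expect a rise of several degrees from a tumour surface starting in the low to middle thirties. Appreciable killing in five-minute sessions needs temperatures around the middle forties or higher. Heat is therefore unlikely to explain substantial tumour control at 0.5 W/cm², although a beam hot spot could change that.

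A real photochemical effect could also be hidden by poor delivery. Thawed carriers cannot be assumed to migrate, much of the dose will lodge in lung and liver, and upconversion weakens with depth. These small, superficial tumours are a favourable target, and this concern mainly affects how she should read a negative result.

She can run the comparison essentially as planned. She should use one carrier batch with measured loading, inject a clump-free suspension slowly, calibrate irradiance at the skin and sham-handle the unlit mice. I would include saline plus light among the controls and record temperature, keeping it below about 42 °C. She should measure tumours every two or three days, well beyond any early swelling, and record why each mouse reaches its endpoint, since 4T1 can ulcerate and metastasize. Slower growth and longer survival than with unlit carriers, with light alone resembling saline, would show that photoactivation improves control. Attributing that to ferroptosis would additionally need lipid peroxidation measurements and rescue with liproxstatin-1. If the carrier groups overlap, she should check tumour delivery before rejecting the chemistry.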